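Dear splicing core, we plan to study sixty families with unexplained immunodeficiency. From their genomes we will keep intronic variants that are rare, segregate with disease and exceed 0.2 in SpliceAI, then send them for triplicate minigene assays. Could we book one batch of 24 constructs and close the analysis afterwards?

Before we book, notice that your batch size depends on one score deciding what gets examined. Such requirements lose whole classes of real cases that lack the expected signature. Fly geneticists who screen mutants by PCR product size can discard a line that makes no detectable protein, possibly because its lesion is tiny and distant.

Your equivalent is a damaged branchpoint. These variants can score modestly or even zero in SpliceAI, so no lower cutoff will retrieve them all, and you could close a family's analysis with its causal variant untested.

Please return to the rare, segregating variants and select separately for overlap with mapped branchpoints. Keep those scoring at least 3 in BPHunter, ranking whole-motif deletions and changes at the branchpoint or two bases upstream highest. Also flag any new acceptor dinucleotide between the branchpoint and natural acceptor, however weak. Reserve constructs for both groups according to segregation and phenotype fit, and send us the combined list without re-sorting it by SpliceAI. We will size the booking from that.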